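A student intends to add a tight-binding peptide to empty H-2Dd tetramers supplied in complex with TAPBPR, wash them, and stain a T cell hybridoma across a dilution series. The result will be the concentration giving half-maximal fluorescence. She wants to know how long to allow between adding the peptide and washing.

A filter removes only what has left the tetramer. After one hour with peptide, TAPBPR stays attached despite exhaustive washing, whereas overnight loading lets it wash away. The short preparation is also weaker, needing over twice the concentration for half-maximal staining. Her midpoint therefore depends on loading time.

This rests on one peptide, so hers needs checking. She should load overnight, wash, and confirm by SDS-PAGE, beside a no-peptide control, that the TAPBPR band is gone before titrating. She should pool it with other specificities only after also excluding continued peptide exchange.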